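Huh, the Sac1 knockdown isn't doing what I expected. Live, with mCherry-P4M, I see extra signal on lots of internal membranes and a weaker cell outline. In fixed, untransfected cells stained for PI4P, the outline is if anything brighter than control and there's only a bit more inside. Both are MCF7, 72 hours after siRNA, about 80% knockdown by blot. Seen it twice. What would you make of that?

Both results could be right. My bet is that PI4P has built up in the ER, where Sac1 normally destroys it, and is drawing your limited supply of P4M away from the surface. The live outline can therefore fade even while plasma membrane PI4P rises. Staining uses excess probe, so it avoids that competition, but if you use anti-PI4P antibody, conditions that preserve the surface show internal membranes poorly.

I would check three things:

- Test for probe competition by comparing cells across matched P4M expression levels. The outline should suffer most in dim cells, with little free cytosolic probe left. Add an ER marker to identify the internal membranes.
- Look for the missing internal pool. With antibody, fix parallel coverslips in 2% formaldehyde and permeabilise with 20 µM digitonin for 5 minutes at room temperature. Purified SNAP-P4C needs only one coverslip, since it labels surface, Golgi and endosomes together in 0.5% saponin on ice after warm formaldehyde/glutaraldehyde fixation. ER lipid may still stain poorly either way, so a weak result won't exclude accumulation.
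- Check for an effect of the reporter or transfection by staining a P4M dish with your current protocol. Bright surface staining in cells that had weak live outlines supports competition. If only untransfected neighbours stain brightly, P4M may be masking or perturbing the lipid.

Include 100 nM GSK-A1 for 30 minutes to confirm that the stained outline is PI4P, allowing longer if Sac1 loss slows its decay. For now, trust staining for the surface and P4M for locating the internal excess.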